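Bacteria that thrive without an added iron carrier might seem not to need one. But casamino acids, a protein digest used to enrich media, can deliver iron through an unidentified compound of its own. The control grows well, and a useful carrier looks pointless. Leaving something out does not establish its absence.

Now take a computational case.

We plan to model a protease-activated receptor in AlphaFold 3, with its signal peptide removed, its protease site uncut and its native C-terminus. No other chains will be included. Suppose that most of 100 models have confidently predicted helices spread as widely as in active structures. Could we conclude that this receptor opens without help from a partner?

The claim rests on an unsupplemented condition, and such conditions read high whenever they conceal a substitute. The submitted sequence is our enriched medium, and its disordered C-terminal tail is the unlisted carrier. AlphaFold 3 can seat the tail where G protein binds, probably biasing the helices outward and making a partner appear unnecessary.

The conclusion must therefore wait. Display the tail, whatever its confidence, and count the models with it inside the cavity. Then truncate the input just after helix 8 and generate 100 fresh models. Lost opening points to the tail. Persistent opening could reflect N-terminal docking or training bias, and needs testing with a conformational sensor.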